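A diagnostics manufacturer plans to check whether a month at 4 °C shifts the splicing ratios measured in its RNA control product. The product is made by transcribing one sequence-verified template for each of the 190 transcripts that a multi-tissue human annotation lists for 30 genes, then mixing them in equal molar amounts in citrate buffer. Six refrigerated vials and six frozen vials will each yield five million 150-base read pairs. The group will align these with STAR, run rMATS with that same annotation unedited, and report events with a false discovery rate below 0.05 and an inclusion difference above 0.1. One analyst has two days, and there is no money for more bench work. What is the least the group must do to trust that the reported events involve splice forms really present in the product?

The usual reason to doubt an rMATS event is that the annotation describes transcripts from many tissues, some of which are absent from the sample. Your product was built from that very list, with one verified template per transcript, so for these 30 genes the annotation is its parts list. Editing it or confirming isoforms by PCR would establish little that you don't already know.

Could a listed form be too scarce to measure? Five million pairs divided by 190 transcripts is about 26,000 pairs each on average. Length and library bias will spread that figure, but equal molar mixing leaves no deliberately rare forms. Incomplete transcription could distort a starting ratio, but it would do so in both sets of vials.

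Could the rest of the annotation mislead you? Other genes contribute no RNA, so they should appear only through misplaced reads, for example on a paralogue, and the gene name would give that away. Retained introns cannot come from unspliced precursors either, since nothing was transcribed from the genome.

Could storage create new forms? RNA breakage can shift apparent ratios, which is the effect you want to detect, but it will not plausibly splice exons together in citrate buffer.

That leaves the software. Even with novel splice site detection off, rMATS can use reads to join annotated exons in unannotated combinations, so a misalignment or reverse transcriptase template switch could produce an event that you never manufactured. Such reads should be rare and similar in both groups, making them unlikely to pass both your thresholds. The program also lists these events separately, so recognizing them takes minutes.

Run the analysis as planned, with the annotation unedited and novel splice site detection left off. When reading the results, simply set aside any hit that lies outside your 30 genes or appears in the fromGTF.novelJunction files. I expect this to remove few events or none, and I am highly confident that those remaining will involve junctions really present in the product. No further bench work is needed, and two days is enough.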